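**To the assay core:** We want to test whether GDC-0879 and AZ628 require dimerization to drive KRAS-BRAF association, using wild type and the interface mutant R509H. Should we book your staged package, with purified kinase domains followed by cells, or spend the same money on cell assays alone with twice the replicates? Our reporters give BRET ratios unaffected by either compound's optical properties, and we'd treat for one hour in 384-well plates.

**Reply:** Compound interference is what people usually fear, but your reporters are free of it. The choice turns on using a mutant as though its only fault were the advertised one. Functions built from shared parts can be lost together, so the advertised fault gets blamed for too much. A noncoding deletion, for example, can take transcription terminators with it. RNA then runs into adjacent genes, possibly producing what looks like lost regulation.

With R509H, the extra fault lies in drug binding. Type I inhibitors such as GDC-0879 bind about four- to sevenfold more weakly, whereas type II inhibitors, AZ628's class, are spared. Cells alone could give you a highly reproducible loss of the GDC-0879 response, which you'd assign to dimers without knowing how much came from lower occupancy.

Book the staged package. We'll measure both compounds on both kinase domains by time-resolved FRET tracer displacement, determining tracer affinity separately for each protein before converting IC50 to Ki. We'll then extend the cellular doses where needed and read dimerization beside KRAS association. For each compound, our report will treat a lost response as evidence of dimer dependence only if binding is unchanged and dimers are eliminated.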